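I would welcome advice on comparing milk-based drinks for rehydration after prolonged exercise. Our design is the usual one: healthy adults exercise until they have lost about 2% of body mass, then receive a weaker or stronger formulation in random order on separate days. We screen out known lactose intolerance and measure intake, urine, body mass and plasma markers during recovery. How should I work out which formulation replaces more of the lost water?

The most useful change is to measure stool losses under each formulation. Exercise can hinder carbohydrate absorption despite your screening, and whatever remains in the intestine holds water there. A stronger drink can thus look better on urine while being equal or worse overall.

Collect and weigh stools, or weigh participants before and after defecation with the bladder already empty. Count no movement as zero. Then use water kept = water ingested − urine − (stool mass × water fraction) − sweat and respiratory losses. Ingested water includes food water and excludes drink solids. Dry samples to find the fraction, or test 0.75 through 0.90, treating a ranking that flips as inconclusive. Present everyone's paired results.

For supporting evidence, provide meals low in fermentable carbohydrate the previous day, and track breath hydrogen and symptoms from baseline every 30 minutes for at least four hours. Rises beyond 10–20 ppm point to malabsorption. Ask about subsequent diarrhoea, and check your balance against plasma markers and body mass, remembering that mass includes unabsorbed fluid.

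Research here is sparse, so let your own measurements decide.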